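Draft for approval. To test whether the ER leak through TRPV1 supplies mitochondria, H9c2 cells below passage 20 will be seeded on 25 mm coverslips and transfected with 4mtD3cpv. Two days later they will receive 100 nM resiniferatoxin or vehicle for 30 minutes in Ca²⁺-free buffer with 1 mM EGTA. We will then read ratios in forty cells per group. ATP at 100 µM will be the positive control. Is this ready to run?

Comments. Entry through surface channels would be most readers' concern, but the EGTA buffer removes that source.

More troubling is that a faint, changing signal will be sampled once, with an instrument validated on a strong one. Such a control can pass while the real signal stays below detection, and a late reading can capture the system's adjustment instead of its first response.

The faint signal here is a leak opposed by SERCA reuptake. In these cells 4mtD3cpv registers ATP but misses the leak's matrix rise, probably because its Kd of about 0.6 µM is well above resting Ca²⁺, though dynamic range may also count. Resiniferatoxin also has two quirks: ER TRPV1 may need about a hundred times your dose, and an effective dose leaves matrix Ca²⁺ lowered by 30 minutes. You would see no change or a decrease, and reject a transfer that does occur. Please revise as follows.

1. Replace 4mtD3cpv with mito-R-GECO1, keeping the two-day expression period.
2. Find the dose using an ER sensor, extending the series to 10 µM.
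3. Drop the incubation. Record a baseline through RFP filters, add agonist, and continue every 5 seconds for several minutes.
4. Close each run with 1 µM ionomycin, and monitor matrix pH on sister coverslips.
5. Report each cell's change relative to baseline and the fraction responding, alongside time-matched vehicle.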